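Any method that captures a mixture may recover some sequences better than others. Take a plant making two versions of a transcript. Amplify and clone them, and the rarer version can win every time, probably because their leading sequences differ. Change the primer, and the majority can flip.

Or take a bacterium with very GC-rich DNA. An assembly founded on short reads may leave out genes that are really there, perhaps through biased libraries or collapsed repeats. In neither case does collecting more of the same data fix things.

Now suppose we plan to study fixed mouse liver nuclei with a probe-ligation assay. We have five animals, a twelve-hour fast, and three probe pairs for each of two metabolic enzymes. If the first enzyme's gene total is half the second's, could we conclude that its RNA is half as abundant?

Notice that the two numbers come through different detectors. Unequal detectors turn equal amounts into unequal signals, and do it reproducibly. Our probes correspond to those plant primers, and RNA missed by a weak probe to the omitted bacterial genes. If the first enzyme has fewer effective probes, we will underestimate it and perhaps mistake it for the minor transcript.

So we couldn't conclude that yet. In human cells assayed by 10x Flex, probes sharing a gene can be over a hundredfold apart, with one contributing nearly everything. Nobody has established why, and our mouse nuclei need their own check. Compute each probe's mean across nuclei, zeros included. Where probes fall under a fifth of their gene's best, consider dropping them and averaging the remainder. This is an unvalidated correction, so show both versions, and withhold the claim if the twofold difference doesn't survive.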